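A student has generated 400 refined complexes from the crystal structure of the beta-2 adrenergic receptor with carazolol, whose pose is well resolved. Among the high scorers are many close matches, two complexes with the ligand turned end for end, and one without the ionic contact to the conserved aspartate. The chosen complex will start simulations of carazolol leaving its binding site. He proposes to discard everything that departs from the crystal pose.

Question 1: Under what circumstances would his rule risk losing the most useful model?

Answer: The risk arises when the ligand is removed and the receptor is used to rank diverse compounds. A site formed around a strange pose can recognize other actives well, so in that work one benchmarks representatives of different interaction patterns alongside the crystal.

Question 2: Does that concern apply to his project?

Answer: It does not, because carazolol stays in the model and its departure is the process being simulated. The starting pose must represent the real bound state, which the crystal establishes. Beginning with a backward ligand would describe escape from a state for which he has no experimental support. His proposal is sound.

Question 3: How should he make the selection?

Answer: He should align each receptor to the crystal and measure the ligand's heavy-atom RMSD without refitting it. He can reject anything above about 2 Å or missing the observed ionic and hydrogen-bond contacts. From the remainder, he should take a close match with good protein geometry, check protonation, and verify that the pose persists during equilibration.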